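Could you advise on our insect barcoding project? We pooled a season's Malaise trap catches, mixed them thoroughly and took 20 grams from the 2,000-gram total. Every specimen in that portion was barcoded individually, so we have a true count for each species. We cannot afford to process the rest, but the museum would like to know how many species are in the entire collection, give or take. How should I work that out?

Mass can stand in for area if your portion is representative, so use a = 20 and A = 2,000. First test whether the counts follow a logseries, with a chi-squared test and a look for roughly two singletons per doubleton.

With s species among n specimens, solve s = α ln(1 + n/α). Set ω = aα/n and estimate the total as S = α ln(1 + A/ω).

The error bar needs the most care. Fisher's familiar species-count variance plateaus near 0.69α and takes no account of your having examined just 1%. The real standard error will be some three to five times larger, even with a correct model. Define U = S − s, x = a/(a + ω) and X = A/(A + ω), then calculate

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

This covers both chance in the number missed and uncertainty in the fit. Give the museum S ± 1.96√Var(S), stating that it assumes a logseries throughout the collection. So long an extrapolation lacks field validation. Barcoding a second portion would test your prediction for 40 grams, though not for the whole catch.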